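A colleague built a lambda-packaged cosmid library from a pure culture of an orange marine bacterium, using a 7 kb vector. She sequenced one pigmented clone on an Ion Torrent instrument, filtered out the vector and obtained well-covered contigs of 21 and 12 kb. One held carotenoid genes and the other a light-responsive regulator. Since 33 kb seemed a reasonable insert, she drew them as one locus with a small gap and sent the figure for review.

The figure claims more than the data show. This cosmid could hold two distant chromosome fragments alternating with two full vectors, which short reads merge and filtering discards. That molecule would measure 47 kb and package normally, so the reasonable length offers no protection. A pure culture establishes the organism, but it does not make these genes neighbours. She should obtain long reads spanning every backbone and both its flanks, assemble with vector retained, and confirm by digestion. Until then, the contigs belong in separate panels, labelled as having unknown linkage.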